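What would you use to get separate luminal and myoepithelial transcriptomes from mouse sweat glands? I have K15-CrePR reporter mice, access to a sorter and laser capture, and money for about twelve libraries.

I'd sort both populations from the same digests, since laser capture struggles to separate thin myoepithelial cells from the luminal cells they wrap. Spend the libraries on six paired replicates, each pooled from three or four mice, or four pairs if you want some in reserve.

Induce with RU486 daily from postnatal day 5 to 9, piloting a pup dose, then let the mice grow up. K15 seems to lose selectivity as glands mature, so adult induction can put myoepithelial cells in your luminal sample. This may not hold in every colony, so confirm on sections stained for K8 and SMA that the label is luminal. If you only have adults, try about 2 mg daily for five days, wait a week, and rely on CD49f and CD29 to split the layers.

Dissect coils away from the epidermis, digest in about 2 mg/ml collagenase for 45 to 60 minutes at 37°C, then trypsinize for 5 to 10 minutes and filter.

Gate out dead cells, doublets, CD45 and CD31. Collect reporter-positive, CD49f-low cells as luminal and reporter-negative, CD49f-high, CD29-high cells as myoepithelial, excluding Sca-1-high cells to reduce duct and epidermal carryover. Reporter negativity alone won't do, because labeling is mosaic. Sort 1,000 to 5,000 cells straight into lysis buffer, prepare all libraries together with a low-input kit such as SMART-Seq, and aim for 25 million reads each.

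Before paying for libraries, run one pilot sort with qPCR for Krt8, Krt18, Acta2 and Krt14. Acta2 with little Krt14 suggests vascular smooth muscle contamination.

If the gates won't resolve, single-cell sequencing of two or three epithelial pools is the better route, though each costs more. Keep laser capture for comparing coil with duct.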